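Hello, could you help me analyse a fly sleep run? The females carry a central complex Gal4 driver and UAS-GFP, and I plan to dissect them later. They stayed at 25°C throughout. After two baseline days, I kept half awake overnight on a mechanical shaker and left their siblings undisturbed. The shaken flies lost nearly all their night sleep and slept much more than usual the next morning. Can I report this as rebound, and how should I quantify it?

Yes, the standard rebound analysis fits. Opposite changes in sleep need extra care when they follow activation through a Gal4 driver, because brain cells may cause the first and ventral nerve cord cells the second. That is when you would repeat with tsh-Gal80. Your driver only expresses GFP, and the shaker caused the sleep loss, so there is no driver activation to separate.

Go ahead as follows.

1. Exclude dead flies, and score sleep as at least five minutes without activity.
2. For each fly, subtract baseline sleep over the same clock hours from its sleep during the shaken night, and do likewise for recovery.
3. Subtract the undisturbed siblings' mean change in each period. This gives you sleep lost and sleep regained.
4. Compare recovery changes between the groups, using a window fixed in advance, and report the difference with a confidence interval. You can also express sleep regained as a percentage of sleep lost.

An arousal test will help confirm that the morning inactivity is sleep. Report the increase as rebound after mechanical deprivation.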